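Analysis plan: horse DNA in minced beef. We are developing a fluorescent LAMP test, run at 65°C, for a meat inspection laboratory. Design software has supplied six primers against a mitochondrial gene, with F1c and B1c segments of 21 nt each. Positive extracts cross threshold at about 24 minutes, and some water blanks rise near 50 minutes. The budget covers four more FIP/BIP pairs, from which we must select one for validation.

All four pairs will have shorter F1c and B1c segments, with bases removed from both 5′ ends together. Further designs near the customary 65°C Tm could miss a faster or cleaner assay. These segments close stems within one strand, so they probably hold better than two-strand calculations predict, and shorter primers may interact less.

Our targets are 17 nt (57°C), 15-16 nt (52°C), 14 nt (47°C) and 12 nt (40°C), using the nearest-neighbor Tm of each segment alone. AT-rich segments may keep extra bases. F2, B2, outer primers and loop primers will stay fixed, and each complete inner primer must pass a strict dimer check.

We will follow replicate horse extracts and blanks for 90 minutes with every pair, since performance changes irregularly with length. The worst blank determines the grade, from best to worst: minimal signal, weak endpoint signal, amplification after 45 minutes, or earlier amplification. The fastest pair in the cleanest grade advances. If none is clean, we will change target site.

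These ranges rest on limited evidence, and sensitivity effects are unknown. Validation will therefore include about 20 negatives and a dilution series in beef extract.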